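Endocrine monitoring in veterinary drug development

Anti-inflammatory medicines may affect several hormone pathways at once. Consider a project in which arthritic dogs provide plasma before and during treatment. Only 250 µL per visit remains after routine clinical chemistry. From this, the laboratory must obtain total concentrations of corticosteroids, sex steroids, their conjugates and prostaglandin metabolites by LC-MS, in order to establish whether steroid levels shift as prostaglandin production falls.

Such samples are best digested, precipitated and extracted, in that order. Ether extraction with MTBE, familiar from steroid assays, misses essentially all conjugates and most prostaglandin metabolites. Direct precipitation can sacrifice protein-bound material, and phosphoric acid, though intended to liberate it, can diminish the yield. A protease improves recovery, probably by dismantling binding proteins before they aggregate.

Plasma containing internal standards is brought to 0.4 mg/mL proteinase K and 5 mM CaCl2 and shaken for a quarter of an hour at 37 °C. It then receives 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. After refrigerated mixing and centrifugation, five parts of supernatant are diluted with three of water. This solution, about one-quarter methanol, is applied to conditioned HLB, which is washed with water and 5% acetonitrile and eluted with acetonitrile.

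Because the supporting evidence is slim, canine recovery should be established with and without digestion. It equals 100 times the raw area for a spike added before preparation, divided by that for one added afterwards, adjusted for the supernatant fraction taken.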